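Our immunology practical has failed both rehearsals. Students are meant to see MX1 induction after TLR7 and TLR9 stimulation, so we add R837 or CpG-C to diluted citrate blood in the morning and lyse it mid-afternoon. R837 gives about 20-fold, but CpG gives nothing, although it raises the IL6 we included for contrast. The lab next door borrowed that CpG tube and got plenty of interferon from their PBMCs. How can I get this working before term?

Plan on PBMCs for the CpG part. In citrate blood over about six hours, CpG-C can induce inflammatory genes like IL6 with little or no interferon, while the small molecule R837 still induces MX1. Plasma binding the oligo or citrate impairing its uptake may be why. Your neighbors' result shows the stock is active. Give students freshly prepared cells, about 500,000 per well with 1 µM CpG-C for six hours, with unstimulated and R837 wells alongside.

Some labs do get interferon from CpG in blood, so check blood against PBMCs in one rehearsal, ideally with two donors. If you'd like to keep whole blood, also vary these:

- For the anticoagulant, compare citrate, hirudin and lithium heparin from the same draw, diluted 1:1 in RPMI within an hour. Heparin is easier to obtain, but can dampen CpG responses and inhibit qPCR, so column-purify the RNA.
- For dose, try 0.3, 1 and 3 µM CpG-C. Blood may need more than PBMCs, but excess can favor IL6 over interferon.
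- For timing, lyse at your usual hour and after overnight incubation. CpG acts more slowly than R837, and MX1 has to wait for secreted interferon.

Include unstimulated and R837 wells for each tube type. If overnight blood works, stimulate the evening before class. You could also keep your current protocol and teach the MX1 versus IL6 contrast, once you've excluded endotoxin in the CpG.

Whichever works, freeze spare lysates from that rehearsal so every group has something to measure on the day.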